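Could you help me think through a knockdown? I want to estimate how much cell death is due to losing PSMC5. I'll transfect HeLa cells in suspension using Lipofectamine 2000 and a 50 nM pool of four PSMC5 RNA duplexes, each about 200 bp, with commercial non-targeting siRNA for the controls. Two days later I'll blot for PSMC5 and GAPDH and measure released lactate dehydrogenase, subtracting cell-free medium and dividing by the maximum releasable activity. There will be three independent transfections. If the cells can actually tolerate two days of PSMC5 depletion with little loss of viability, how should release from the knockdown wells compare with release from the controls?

Let's list what each well receives. The controls get ordinary siRNA, about 21 bp long, while the knockdown wells get duplexes of about 200 bp. We are therefore changing RNA length as well as target, and mammalian cells treat long double-stranded RNA as a sign of infection. Above roughly 30 bp it can activate PKR, and at 200 bp it also engages the OAS–RNase L system and interferon-inducing sensors. HeLa cells can respond with translational shutdown and apoptosis, whatever the sequence. Short control siRNA largely escapes this, so the effect won't cancel.

Is the dose enough to matter? At 50 nM, 200 bp duplexes amount to roughly 6.5 µg/ml, well above the amounts of transfected long double-stranded RNA generally needed to provoke a response. That is also about ten times the RNA mass of an equimolar control, so the Lipofectamine complexes differ too. Two days is ample for dying cells to leak lactate dehydrogenase.

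Would our corrections rescue us? Subtracting medium and dividing by maximum release account for background and cell content, but cannot identify the cause of death. The blot could show convincing PSMC5 loss with fairly steady GAPDH, a long-lived protein, while the antiviral response does the killing.

So even if PSMC5 depletion is well tolerated, we should expect clearly higher release from the knockdown wells, and we would wrongly attribute it to PSMC5. We should switch to 21-nucleotide siRNAs, or digest the long duplexes and purify the short products, then match the control for mass and lipid. An irrelevant 200 bp duplex would reveal the length effect, and rescue with siRNA-resistant PSMC5 would confirm specificity. With that redesign, tolerated depletion should give release close to the controls.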